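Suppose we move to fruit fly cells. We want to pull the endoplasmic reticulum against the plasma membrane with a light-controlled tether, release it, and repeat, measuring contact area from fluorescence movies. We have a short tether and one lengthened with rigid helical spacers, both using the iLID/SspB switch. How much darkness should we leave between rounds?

A contact's lifetime can depend on more than its switch. In human U2OS cells, longer rigid spacers make contacts form faster, grow larger and fade more slowly, with more left when filming ends. That isn't established in flies, but if it carries over, one shared interval could leave the long tether's contacts standing. So run both through an identical cycle, and compare recovery half-times and leftover fractions in cells equally fluorescent beforehand. If they differ, time each separately, confirm baseline between rounds, and choose the best-recovering tether that admits any protein you need.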